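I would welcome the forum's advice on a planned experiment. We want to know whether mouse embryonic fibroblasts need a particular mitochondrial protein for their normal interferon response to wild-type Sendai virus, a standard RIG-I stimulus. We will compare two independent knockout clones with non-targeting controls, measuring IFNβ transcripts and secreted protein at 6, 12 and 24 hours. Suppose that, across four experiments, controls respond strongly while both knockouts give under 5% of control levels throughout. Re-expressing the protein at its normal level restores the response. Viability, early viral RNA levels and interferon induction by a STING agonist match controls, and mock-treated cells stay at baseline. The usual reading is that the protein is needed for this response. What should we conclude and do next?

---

The claim under examination is that these fibroblasts need the protein for their normal interferon response to Sendai virus. The useful question is whether anything else could produce a loss of more than 95% alongside the stated controls.

Clonal variation is the first candidate, since fibroblast clones can differ widely in innate signalling and editing can damage other genes. Two independent clones make that unlikely, and rescue at the normal expression level makes it very unlikely. An unrelated defect would persist after re-expression, and there is no overexpression to force the pathway on artificially.

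A second possibility is that the knockouts never receive the stimulus. Poor entry or early replication would deprive RIG-I of its ligand, but early viral RNA matches controls. It is known of Sendai virus that defective viral genomes supply much of the stimulation, so stocks vary in potency. That could shift the response between experiments, but it cannot explain why the same inoculum repeatedly stimulates control and rescued cells while failing in knockouts.

Losing a mitochondrial protein might instead leave cells alive but too metabolically compromised to make interferon. Viability alone would not exclude this. The normal STING response does, because it uses the same TBK1 and IRF3 machinery to induce the same gene. A simple delay fits poorly with a deficit lasting from 6 to 24 hours, and a secretion defect cannot account for the nearly absent early transcripts. Baseline readings in mock-treated cells also argue against prior activation distorting the comparison.

None of these alternatives survives. What remains open is how the protein acts. A role at or near RIG-I and MAVS is plausible, whether direct or through a mitochondrial property that supports their signalling, but either mechanism would satisfy the claim of requirement.

The experiment should go ahead as designed. Given these results, it can be concluded with high confidence that the protein is needed for the normal IFNβ response to Sendai virus in these cells. The next step is to report that finding and move on to mechanism.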